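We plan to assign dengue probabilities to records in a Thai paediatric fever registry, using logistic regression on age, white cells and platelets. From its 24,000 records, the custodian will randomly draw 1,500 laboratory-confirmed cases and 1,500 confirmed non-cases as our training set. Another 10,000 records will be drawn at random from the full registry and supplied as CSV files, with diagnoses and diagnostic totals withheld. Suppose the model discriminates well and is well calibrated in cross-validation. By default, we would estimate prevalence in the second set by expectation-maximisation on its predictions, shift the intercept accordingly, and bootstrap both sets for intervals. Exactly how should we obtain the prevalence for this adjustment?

The training set is half cases by design, so it carries no information about prevalence. However, random sampling within each diagnosis preserves the distributions of age, white cells and platelets in each class. Only the class proportions change, which is the situation that expectation-maximisation and an intercept shift are designed to handle.

Poor calibration would bias the estimate, and weak discrimination would make it unstable, but both are excluded by supposition. Because the second set comes from the full registry, about 1,250 training records should reappear in it. That overlap reveals nothing about prevalence, since every training record has the same chance of reappearing whatever its diagnosis, and it causes negligible optimism in a model with four coefficients. Differences in season or hospital mix are also handled by drawing both sets randomly from one registry.

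Laboratory confirmation needs more thought, because it can select patients as well as label them. If the registry includes untested children, and clinicians preferentially tested those with low platelets, confirmed non-cases would look more like dengue than other non-cases do. Cross-validation would not reveal this. Nothing stated establishes such selection, but the custodian can settle it without disclosing any diagnostic totals.

For the calculation, let p be a record's prediction from the balanced model and π the current prevalence estimate, starting at 0.5. Compute q = πp / [πp + (1 − π)(1 − p)] for all 10,000 records, replace π with the mean of q, and repeat until convergence, always using the original p. Then add log[π/(1 − π)] to the intercept. For intervals, resample training cases and non-cases separately, resample the second set, and repeat both the model fit and the iteration.

The default is therefore the right method. The one remaining risk is selective testing, so confirm with the custodian that testing was routine across the registry, and on that basis proceed as planned.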